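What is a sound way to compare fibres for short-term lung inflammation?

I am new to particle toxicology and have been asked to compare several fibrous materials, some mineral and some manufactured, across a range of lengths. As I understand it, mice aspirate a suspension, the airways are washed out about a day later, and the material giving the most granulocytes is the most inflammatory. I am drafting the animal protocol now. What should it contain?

Include extra mice in every group for histology of lungs that have never been washed, and base the ranking on sections and counts together. Long mineral fibres can cause heavy inflammation that barely shows in the wash, possibly because cells remain in aggregates and congested tissue. With counts alone, a worse fibre can finish below a milder one.

Assign the two sets of animals in advance and keep their dose and timing identical. You need vehicle, short-fibre and long-fibre controls in both. Either match fibre numbers or report them: number = dose mass / mean fibre mass, with fibre mass = density × π × diameter² × length / 4.

For the counts, rinse the lungs with 0.8 mL of cold saline three times, write down how much comes back, and calculate total cells × granulocyte fraction.

For the sections, fill the unwashed lungs with 10% formalin, lay the lobes flat for embedding, cut at 4 μm and stain with haematoxylin and eosin. Lesions are unevenly spread, so look at all lobes. Hide the slide identities and use a scale written beforehand to rate the extent of infiltrates, early granulomas and interstitial thickening, including beside bronchioles and vessels.

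Read your long-fibre control first. It should be positive by both methods, and a response confined to tissue means the lavage ranking is unreliable. Then apply these rules to the test materials.

- When both methods give the same order, report it.
- When lesions are severe and counts modest, assume a probable undercount, present both, and call the position tied or unresolved.
- Only when both are low should you describe a fibre as weakly inflammatory.

Poor fluid return in a conflicting group is a useful clue, but good return does not clear it. Evidence on how often this happens is sparse, so rely on your own sections and avoid correction factors. A quiet lung at one day also does not establish long-term safety.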